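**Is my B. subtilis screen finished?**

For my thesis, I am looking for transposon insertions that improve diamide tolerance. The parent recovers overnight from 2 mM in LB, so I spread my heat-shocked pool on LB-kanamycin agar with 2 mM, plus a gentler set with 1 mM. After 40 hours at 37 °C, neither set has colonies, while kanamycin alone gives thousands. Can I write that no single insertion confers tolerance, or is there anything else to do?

**Accepted answer**

That conclusion would blame the library for what is probably an overdose. Even your gentler plates hold about five times the likely selective concentration. For a pool like yours, expect useful selection near 200 µM, weak satellites at half that, and possibly no growth at double.

Overnight recovery in LB says little about what one cell can survive. Thiols consume diamide, so a whole culture can probably remove it and carry on. On a plate, more keeps diffusing toward each cell. Heat shock and kanamycin may add to the effect, and their contributions have not been separated, so check the dose in your own conditions.

Begin with newly poured LB-kanamycin plates at 0, 50, 100, 200, 300 and 400 µM, sparing the diamide unnecessary heat and light. Inoculate exactly as you will for the screen, for instance with 100 µL of undiluted heat-shocked culture near OD600 3. Adopt the concentration that shows distinct colonies and no satellites at 40 hours. Should only the control grow, reduce the dose again, because waiting longer favors spontaneous mutants.

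Next, titer the pool on kanamycin alone. Multiply CFU/mL by the volume plated and the plate count to get cells screened, remembering that siblings reduce the number of independent insertions. Scale up according to your pilot's yield, and transfer colonies to diamide-free kanamycin agar at 16, 24 and 40 hours.

Most picks will be no better than the parent, so test them all. Inoculate 200 µL of LB containing 2 mM diamide with 10 µL of density-matched overnight culture, alongside three or more parental wells per plate. Measure time to OD600 0.5 during a 30-hour run. Retain those beating the parental mean by over one standard deviation, and sort by the ratio of mutant to parental time.

Finally, locate the insertions, rebuild them as clean deletions, and compare several doses. Limit your thesis claim to diamide unless you test other oxidants.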